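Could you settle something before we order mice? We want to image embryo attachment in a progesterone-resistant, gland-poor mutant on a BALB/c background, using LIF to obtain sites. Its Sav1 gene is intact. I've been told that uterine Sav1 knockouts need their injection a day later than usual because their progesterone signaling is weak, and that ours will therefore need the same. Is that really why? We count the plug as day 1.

That explanation is only a possibility. Sav1 mutants do approach receptivity late, but another developmental effect of losing Sav1 could set the lag, so progesterone resistance may not predict your timing.

Compare day 4 LIF, day 5 LIF and vehicle. Score with blue dye on day 6 and flush horns without sites to look for blastocysts. If vehicle-treated mutants attach well, you don't need LIF for attachment. Otherwise, keep day 4 if it works, and schedule your imaging around day 5 injections if they beat both other groups.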